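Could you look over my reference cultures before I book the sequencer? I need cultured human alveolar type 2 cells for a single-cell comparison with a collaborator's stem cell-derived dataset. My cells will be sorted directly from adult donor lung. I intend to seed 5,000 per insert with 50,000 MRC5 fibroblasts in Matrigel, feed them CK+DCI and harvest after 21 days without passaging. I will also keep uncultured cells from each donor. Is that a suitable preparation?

Yes, keep the fibroblasts. MRC5 cells cause trouble in CK+DCI when the epithelial cells are iPSC-derived: the SPC2-ST-B2 line loses SFTPC and develops a KRT17-high subset within a week, so it is benchmarked without feeders. Your cells come straight from adult lung. They are supported by MRC5, and most still express SFTPC after 21 days in your conditions, though at a lower level than before culture. Seed them as you describe, leave them unpassaged, and sort live EPCAM-positive cells on day 21 for sequencing alongside your uncultured samples.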